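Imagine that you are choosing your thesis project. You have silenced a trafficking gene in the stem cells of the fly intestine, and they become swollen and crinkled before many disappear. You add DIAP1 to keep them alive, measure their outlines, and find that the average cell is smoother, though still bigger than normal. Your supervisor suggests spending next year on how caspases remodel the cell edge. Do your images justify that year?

Ask yourselves what else makes an average cell smoother. Large cells are more crinkled in every genotype, so a sample with fewer very large cells looks rescued even if nothing has changed at any given size.

And what about the leftover swelling? DIAP1 can enlarge these cells all by itself. We have little evidence on how generally that happens, so you raise DIAP1-only flies beside the other three genotypes and look. Only swelling beyond theirs points to an effect independent of apoptosis. Matching their swelling leaves you undecided.

Now calculate form factor, four pi times area over perimeter squared, and plot it against area, keeping an eye on aspect ratio for elongation. Pick a band where the genotypes have similar sizes, take each gut's median, and then try other bands.

Does DIAP1 still smooth the silenced cells? Then your caspase project has a footing. Are they just as crinkled as before, and worse than DIAP1-only cells? Then apoptosis probably isn't the main cause, although another kind of death might be.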